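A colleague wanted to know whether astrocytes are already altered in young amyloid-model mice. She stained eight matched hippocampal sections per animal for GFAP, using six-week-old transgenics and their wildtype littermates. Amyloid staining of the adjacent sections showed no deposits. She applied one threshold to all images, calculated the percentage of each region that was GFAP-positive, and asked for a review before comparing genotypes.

Her measurement suits this tissue. Total GFAP coverage becomes misleading when pathology is focal. In plaque-bearing mice, astrocytes form bright clusters around deposits while those farther away may lose GFAP, so the hippocampal total can drop below wildtype despite real astrogliosis. In that setting, one also size-filters the thresholded mask and reports clustered and total coverage by subregion. Reports of that reversal are mixed, so it needs checking in any plaque-bearing cohort.

These mice, however, are six weeks old, and the adjacent sections contain no deposits. There are no plaques for astrocytes to gather around. A size filter would probably just pick out ordinary cells that happen to touch, so she should proceed as planned.

1. Confirm that the images are calibrated, converted to 8-bit in the same way, and taken from matching anatomical levels.
2. Keep consistent outlines for the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare.
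3. Retain the single fixed threshold, and lay the masks over the originals to see that they follow astrocytes and exclude background.
4. Record the positive area and the outlined area in every section.
5. Calculate one value per mouse and region as 100 × summed positive area / summed outlined area.
6. Compare genotypes, allowing for litter and for the number of regions tested.
7. Repeat with slightly higher and lower thresholds to make sure the conclusion holds.

She can read any difference in the ordinary way, as more or less GFAP-positive area at this age. The question of clusters can wait until she examines older animals in which plaques have accumulated.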